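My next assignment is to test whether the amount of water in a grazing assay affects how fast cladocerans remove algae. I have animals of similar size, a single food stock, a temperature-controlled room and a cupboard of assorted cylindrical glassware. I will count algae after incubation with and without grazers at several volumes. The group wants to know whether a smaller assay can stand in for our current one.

Ordinarily I'd vary the fill or hold depth constant, but both confound volume with shape. Deepening reduces clearance, while widening generally increases it. Animals swim more slowly in tall, narrow water, so normal oxygen and grazer-free controls won't protect my comparison. I'll measure our current assay's water depth over diameter, r, then give each volume V a diameter of (4V/(πr))^(1/3), using millilitres and centimetres. Since proportional scaling rests on inference, I'll also run every volume at another ratio and test whether the volume effect depends on it.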